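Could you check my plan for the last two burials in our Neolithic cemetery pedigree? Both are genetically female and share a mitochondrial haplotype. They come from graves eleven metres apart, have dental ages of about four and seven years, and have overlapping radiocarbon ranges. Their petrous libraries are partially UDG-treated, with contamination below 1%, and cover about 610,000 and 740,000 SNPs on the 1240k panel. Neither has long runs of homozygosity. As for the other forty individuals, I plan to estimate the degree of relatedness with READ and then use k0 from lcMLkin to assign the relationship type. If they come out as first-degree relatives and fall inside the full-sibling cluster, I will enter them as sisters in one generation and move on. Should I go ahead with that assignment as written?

The main way a first-degree result can be misread is by confusing siblings with parent and child. Shared mitochondrial haplotypes and overlapping radiocarbon ranges would fit either, and k0 can be distorted by genotype error. Here, though, the dental ages settle it independently. Children who died at about four and seven cannot have been mothers, and no plausible ageing error changes that.

Could they be identical twins, or one child sampled twice? Separate graves and different dental ages argue against duplicate remains. Twins or a duplicated library would also appear as identical in READ, with k0 near zero, so neither would meet your conditions.

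Could more distant relatives look like sisters? Maternal half-sisters, an aunt and niece, or double first cousins are second-degree relatives, with expected k0 of a half or more, against a quarter for full siblings. Your coverage should leave ample overlapping SNPs to separate those. Children of one mother by two brothers would be closer, but would be expected between the clusters, and nothing you describe points to that arrangement.

The remaining issue is whether this pair differs from the forty individuals who set your baseline. Contamination below 1% is too low to plausibly shift them by a degree, and partial UDG treatment limits damage errors. The lack of long runs of homozygosity argues against close parental relatedness inflating their similarity. They come from the same cemetery and go through the same analysis, and eleven metres between graves is no evidence against kinship.

Yes, go ahead as written. If they come out as first-degree relatives inside the full-sibling cluster, enter them as sisters in one generation. I would be highly confident in that assignment.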